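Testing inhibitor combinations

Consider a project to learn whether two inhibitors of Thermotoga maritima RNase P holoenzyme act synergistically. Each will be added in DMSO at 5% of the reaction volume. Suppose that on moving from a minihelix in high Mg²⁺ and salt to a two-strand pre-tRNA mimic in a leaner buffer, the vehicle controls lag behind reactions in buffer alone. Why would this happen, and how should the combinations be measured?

DMSO tolerance falls from 30% in the minihelix assay to, in everyday use, about 2% in the mimic assay. Normalized synergy scores conceal this third inhibitor. DMSO might weaken RNA folding or binding when ions are scarce, or the substrate might set the limit. Neither idea has been tested, so do not rely on adding salt. Compare calibrated, inhibitor-free rates in buffer alone, 10% DMSO and 10% PEG 200, an alternative supported by practice rather than comparative kinetics. If only DMSO slows cleavage and both compounds dissolve in PEG 200, measure the combinations in 10% total PEG 200, retaining a solvent-free control.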